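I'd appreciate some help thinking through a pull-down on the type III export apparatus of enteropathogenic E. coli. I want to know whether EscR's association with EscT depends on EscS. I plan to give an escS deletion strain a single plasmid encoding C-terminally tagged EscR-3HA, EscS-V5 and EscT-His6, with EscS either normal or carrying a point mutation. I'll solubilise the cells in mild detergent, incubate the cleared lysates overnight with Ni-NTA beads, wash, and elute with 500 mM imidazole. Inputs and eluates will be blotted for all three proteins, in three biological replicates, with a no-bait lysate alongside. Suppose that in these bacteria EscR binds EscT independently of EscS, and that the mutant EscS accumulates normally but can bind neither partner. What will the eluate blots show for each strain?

The beads capture EscT through its His6 tag, so EscR and EscS should reach the eluate only by associating with it, directly or through a partner. Normal EscS joins the complex and will be carried along. The mutant binds neither protein, so it has no route onto the beads and will leave in the flow-through and washes. Because EscR binds EscT independently, losing EscS will not release it.

Your deletion strain still has chromosomal escR and escT, and their untagged products could compete with the tagged versions. That might lower recovery somewhat, but it applies to both strains and would not remove one partner selectively. There is also no chromosomal EscS to stand in for the mutant, so retained EscR can be interpreted as you intend.

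The inputs should show all three proteins in both strains, with mutant EscS-V5 as abundant as the normal version. The no-bait eluate should be blank or show only faint background, which sets the baseline for the other lanes.

With normal EscS, the eluate will therefore contain EscT-His6, EscR-3HA and EscS-V5. With mutant EscS, it will contain EscT-His6 and EscR-3HA in about the same ratio as before, while EscS-V5 will be absent or no stronger than in the no-bait lane.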